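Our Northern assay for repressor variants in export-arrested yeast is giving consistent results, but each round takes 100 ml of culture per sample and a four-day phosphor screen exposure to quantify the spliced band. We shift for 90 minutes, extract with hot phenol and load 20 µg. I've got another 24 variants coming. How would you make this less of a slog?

I'd move the screen to RT-qPCR and keep the Northern for the few variants you'll put in a figure. A 5 ml culture gives plenty of RNA, and you get numbers in a day or two.

- Keep the 90-minute shift so that results stay comparable, using a shaking water bath and checking that small cultures behave the same.
- Do the hot phenol in microfuge tubes, treat with DNase and reverse transcribe 0.5 to 1 µg with random hexamers.
- Detect spliced RNA with a primer across the exon junction, and precursor with an intron primer. Check specificity against genomic DNA and include no-RT controls.
- Normalise to SCR1, diluting the cDNA further for it, because housekeeping mRNAs fall during export arrest.

Validate first on leftover RNA from strong, intermediate and inactive variants. If it matches your Northerns, run two batches of 12 variants in biological triplicate, each with empty vector and wild-type repressor. Frozen pellets let you extract when convenient.

If the junction assay won't discriminate, keep the Northern and switch to a body-labelled antisense riboprobe, which should shorten the exposure considerably if you currently use an oligo. Either way, 10 to 15 ml of mid-log culture should cover a 20 µg lane. A 30 to 45 minute shift is also worth one trial, as it may leave more spliced RNA.

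If even the empty-vector band is faint, the nuclear exosome may be degrading the retained RNA, and deleting RRP6 in your export mutant could strengthen it. The benefit varies, so check that the signal rises and a few known variants rank the same before switching strains.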